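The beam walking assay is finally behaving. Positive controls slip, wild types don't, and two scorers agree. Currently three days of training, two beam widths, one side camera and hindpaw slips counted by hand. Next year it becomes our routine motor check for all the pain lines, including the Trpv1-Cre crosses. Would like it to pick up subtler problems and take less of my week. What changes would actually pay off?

Better video and automated scoring will pay off most, followed by one harder beam. I'd make the changes in this order.

1. Add a mirror at 45 degrees beneath the beam to show both sides, and film at about 120 frames per second with bright, diffuse light. One side view misses brief slips by the far paw.

2. Track the paws, nose, mid-back and tail base with DeepLabCut or SLEAP. Start with about 200 labelled frames covering all coat colours, flag paw drops below the beam, and review only those clips. Check agreement with your scorers on some fresh videos.

3. Extract slips per step, crossing time, pauses and foot placement variability, averaging three runs per beam. These can shift before total slips do.

4. Add a round beam about 10 mm across, aiming for an occasional slip in wild types. If that proves too easy, an irregular ladder is a more demanding test of placement.

5. Try two training days in one cohort, and keep that schedule if crossing times have plateaued.

For the Trpv1-Cre crosses, include Cre-only controls and record sex and weight. Developmental Cre activity extends beyond adult TRPV1 neurons to some back muscle proprioceptors. Whether that affects balance is uncertain, but slip counts could miss it, so check trunk posture and sway in the same videos. Altered paw sensation can itself cause slips. Run the beam before pain tests, and confirm that your positive controls still separate before fixing next year's protocol.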